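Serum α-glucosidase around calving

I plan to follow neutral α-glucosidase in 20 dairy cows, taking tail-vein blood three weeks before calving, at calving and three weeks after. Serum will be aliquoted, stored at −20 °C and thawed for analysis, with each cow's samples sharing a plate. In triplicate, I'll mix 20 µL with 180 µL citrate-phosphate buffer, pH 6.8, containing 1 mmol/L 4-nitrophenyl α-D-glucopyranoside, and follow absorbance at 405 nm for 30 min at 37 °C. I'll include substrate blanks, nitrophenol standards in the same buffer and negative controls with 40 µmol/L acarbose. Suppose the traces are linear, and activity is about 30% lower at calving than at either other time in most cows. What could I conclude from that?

The enzyme first passes from blood into serum, where its concentration reflects release, clearance and plasma volume. Around calving, fluid shifts and transfer of proteins into colostrum could alter that concentration. Dilution alone would require roughly 40% more plasma volume, peaking only at calving, which is implausible. Any contribution would also be a real change in circulating activity per millilitre.

Freezing is the next place activity could be lost. However, aliquoting gives every sample one thaw, so a common fractional loss cancels. Storage times differ by about six weeks, but progressive decay would leave the precalving sample lowest and the postcalving sample highest. It would not produce a trough in the middle. Calving serum would have to lose an extra 30% through some special fragility, and nothing here suggests that.

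In the well, the enzyme releases nitrophenol, of which only the ionised fraction absorbs strongly at 405 nm. At pH 6.8, this is roughly a third, so the signal is sensitive to pH. A 30% fall would nevertheless require calving wells to be about 0.2 units more acidic, which is unlikely with serum diluted tenfold into ordinary-strength citrate-phosphate buffer. Standards in that buffer account for the uncoloured fraction, and albumin binding of the product should be similar across dates. Constant serum colour drops out of the slope, while the blanks cover spontaneous hydrolysis and the linear traces argue against substrate depletion or enzyme decay during the run.

The reasonable conclusion is that serum neutral α-glucosidase activity falls transiently by about 30% at calving and recovers by three weeks afterwards. Suppression by acarbose would support assigning the signal to an acarbose-sensitive α-glucosidase. The result should be reported as a within-cow change in activity per volume of serum. It does not establish the tissue source, whether less enzyme protein is present, or any role in disease.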